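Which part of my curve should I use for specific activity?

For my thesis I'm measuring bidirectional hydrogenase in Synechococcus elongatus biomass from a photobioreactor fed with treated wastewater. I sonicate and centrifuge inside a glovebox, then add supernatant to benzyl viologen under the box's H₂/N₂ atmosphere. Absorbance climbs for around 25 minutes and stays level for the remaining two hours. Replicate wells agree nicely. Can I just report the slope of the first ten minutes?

**Best answer**

That slope could substantially understate your activity, and agreeing wells would all share the error. Even the fastest part of an untreated trace may show only about half the attainable rate. A glovebox alone may not keep the enzyme going, so desalt the supernatant and then add reduced glutathione.

Do it all without oxygen. Condition a 5 mL desalting column using 25 mL of buffer (50 mM phosphate, 10% glycerol, pH 6.8). Put on 0.5 mL of sample and elute the protein into approximately 2.5 mL. Do your protein assay now, then dilute to 0.5 mg/mL with reduced glutathione at 2.5 mM. Skip any old stock in the fridge, because oxidized glutathione lowers rates.

For the reaction, use 25 µL of this plus 250 µL of H₂-equilibrated buffer at 30°C, ending up at 1 mM benzyl viologen. Watch 545 nm for around 200 minutes, cutting back the protein if the reader becomes nonlinear. Get absorbance per mM from dye reduced with titanium(III) citrate at the same well volume.

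Your activity, in µmol H₂/min/mg, is (blank-corrected absorbance change per minute × 0.275 mL) divided by (2 × absorbance per mM × mg protein per well). There can be a lag, so give three values: the first half hour, the best half hour, and 120–150 minutes. Glovebox H₂ may not saturate the enzyme, so state its concentration.

Show that color doesn't develop with just thiol or with extract lacking hydrogenase. Put the latter into already reduced dye as well. If it fades, your plateau could be reduction balanced by reoxidation.

The column probably removes small inhibitors or leftover oxygen, and the thiol probably helps reactivation, but neither explanation is proven, and your material may respond differently. Check by running one lysate as is, desalted, and desalted with glutathione. It is also worth trying 2.5 mM glutathione in the wells.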